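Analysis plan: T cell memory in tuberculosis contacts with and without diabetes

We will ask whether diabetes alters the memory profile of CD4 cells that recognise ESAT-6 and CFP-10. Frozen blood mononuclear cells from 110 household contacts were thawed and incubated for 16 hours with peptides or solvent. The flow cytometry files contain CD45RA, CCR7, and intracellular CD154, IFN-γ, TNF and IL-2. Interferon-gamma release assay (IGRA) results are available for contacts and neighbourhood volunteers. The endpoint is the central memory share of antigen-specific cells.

The natural first move is to profile CD154-positive cells in everyone whose peptide well exceeds their solvent well. However, overnight CD154 background can be high, and noise or non-specific activation can leave a positive difference in many unsensitised people. Memory proportions are not corrected for background, so an apparent diabetes effect could come from cells that never recognised the antigens. We will therefore settle which cells and which people qualify first.

1. We will tabulate raw solvent-well frequencies for each of the four response markers.
2. The cells of interest will be CD4 cells positive for at least one of IFN-γ, TNF and IL-2, with or without CD154. This choice matters most, because these cytokines are usually scarce before IGRA conversion and rise afterwards, whereas CD154 may barely change.
3. Positive and total CD4 counts from each pair of wells will enter MIMOSA, a Bayesian mixture model. The fallback is a one-sided Fisher's exact test with Benjamini–Hochberg correction.
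4. A contact will qualify only with a false discovery rate of 0.01 or less and a stimulated frequency at least triple the solvent frequency.
5. In qualifying contacts alone, we will calculate the CD45RA-negative, CCR7-positive share of cytokine-positive cells and compare it between groups, using one value per person.
6. We will state how many contacts each group loses. Weak responses will be missed, so the conclusions will apply to detectable responders.

The evidence against CD154 alone is limited, and findings vary between laboratories. Before unblinding diabetes status, we will check how well each readout distinguishes identically processed IGRA-positive and IGRA-negative neighbourhood volunteers. Solvent wells cannot serve that purpose. Cells bearing only CD154 will appear in a separate table as unresolved, since heavily exposed people can have real responses without IFN-γ.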